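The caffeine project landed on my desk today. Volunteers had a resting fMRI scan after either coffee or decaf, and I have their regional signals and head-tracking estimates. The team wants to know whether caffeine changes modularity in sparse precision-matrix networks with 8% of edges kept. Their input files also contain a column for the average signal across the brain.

Ordinarily I'd leave that column in and trust graphical lasso to condition it away, but that leaves motion's influence on the metrics untouched. Jitteriness could masquerade as altered modularity. The estimator is vulnerable at around 5–25% density and settles down only in denser graphs.

Prior regression reduces the problem, so I'll fit region = a + b·average + residual and use just the residuals. Since that could distort the drink contrast, I'll also run without it. This isn't widely replicated, so I'll compare how strongly modularity follows mean framewise displacement each way.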